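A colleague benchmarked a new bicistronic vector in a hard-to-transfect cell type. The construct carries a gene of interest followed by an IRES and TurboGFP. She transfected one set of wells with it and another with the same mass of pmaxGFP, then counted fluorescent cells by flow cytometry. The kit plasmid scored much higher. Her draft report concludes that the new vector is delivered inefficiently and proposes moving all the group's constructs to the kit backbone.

Put the identical reporter insert into both backbones before deciding to move anything. Even closely related GFPs give different counts. Exchanging the aggregating GFP of pmaxGFP for nonaggregating TurboGFP makes cells dimmer, and dim cells vanish into autofluorescence although they contain plasmid. The draft therefore credits the kit backbone with an advantage that may belong to its insert.

First, clone the whole gene-IRES-TurboGFP insert, with its translation start contexts, into the kit backbone in place of its GFP. Moving the whole insert also matches reporter position, which matters greatly here. Expect the first gene of a bicistronic message to reach about two-thirds of monocistronic expression, and the gene after the IRES to reach about a third of the first.

Second, transfect the target cells with the new vector (A), the recloned kit backbone (B) and original pmaxGFP (C). Use equimolar amounts, since equal masses supply fewer copies of a larger plasmid. Include a nonfluorescent plasmid for gating, and repeat on separate days, because reagent, passaging and density can move results twofold.

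Third, work out within-day ratios of both percent positive and intensity. A/B isolates the vector, while B/C captures the insert, here including both the GFP and its position. The draft reports A/C, which equals (A/B) × (B/C) and cannot separate them.

Fourth, base the decision on A/B. If A and B agree and both lag behind C, the insert is responsible and changing backbones will gain nothing. If A lags behind B, examine the promoter and intron first.

Finally, see whether the positives run into the negative peak, and withhold the claim about delivery until uptake has been measured independently, for instance by plasmid qPCR on isolated nuclei. The difference between these GFPs rests on limited evidence and its mechanism is unproven, so no borrowed correction factor can replace construct B.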